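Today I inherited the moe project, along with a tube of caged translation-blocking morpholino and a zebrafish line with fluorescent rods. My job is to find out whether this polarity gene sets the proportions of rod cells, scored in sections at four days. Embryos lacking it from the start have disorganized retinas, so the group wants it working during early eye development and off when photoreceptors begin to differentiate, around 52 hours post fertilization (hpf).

What has to be absent at 52 hpf is the Moe protein, so I need to count backward from there. After the light, the freed morpholino must find its target and the old protein must turn over. I should allow nearly a day, since even a ten-hour head start could leave enough to build ordinary rods. Subtracting 22 hours puts my exposure at 30 hpf.

That intrudes on the period the group wants protected, but the lingering protein will probably cover it for a while. I don't know Moe's lifetime, and the estimate is loosely supported. I will therefore test 24, 30, 36 and 42 hpf and take the last of these that clearly alters rods without disturbing the layers.

An exposure at 5 hpf will show whether my light can reproduce the conventional knockdown, and injected siblings left dark until fixation will reveal leaks. I will record rod numbers along with proportions. If the rods look unchanged, I will withhold judgment until staining confirms that Moe was depleted at 52 hpf.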